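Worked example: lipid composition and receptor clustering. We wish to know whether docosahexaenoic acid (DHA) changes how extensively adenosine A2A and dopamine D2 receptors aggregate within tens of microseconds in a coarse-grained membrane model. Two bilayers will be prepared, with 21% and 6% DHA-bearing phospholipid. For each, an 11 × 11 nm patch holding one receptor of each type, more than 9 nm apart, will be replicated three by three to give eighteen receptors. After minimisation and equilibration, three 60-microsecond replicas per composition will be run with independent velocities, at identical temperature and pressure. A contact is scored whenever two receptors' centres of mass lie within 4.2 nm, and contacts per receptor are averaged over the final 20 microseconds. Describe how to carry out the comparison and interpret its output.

Let's start with what we are measuring. Coarse-grained receptors often stay together once they meet, so could our starting layout decide the result? It could influence which partners meet first, but to create a DHA effect it would have to favour one composition. We use the same positions and orientations in both, and independent velocities give different encounter histories. With diffusion of roughly 0.1 to 1 nm² per microsecond, receptors move several nanometres or more during a run, enough for lipid-dependent motion and association to matter. Persistent contacts therefore limit claims about equilibrium, but our question concerns aggregation within a fixed time.

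We should also check spacing after tiling. In a periodic 11 nm square, the nearest copy of the other receptor can be at most about 7.8 nm away, whatever the separation within the patch. A diagonal placement a little over 9 nm apart leaves neighbours at roughly 6.5 nm, safely outside the contact cutoff. We just confirm that both systems begin without contacts.

We then equilibrate the lipids with the receptors restrained, release them, and run the six trajectories. In each frame, we count pairs within 4.2 nm using periodic distances, double that count and divide by eighteen. Averaging from 40 to 60 microseconds gives three values per composition, and we report their difference and spread. Full time courses, cluster sizes and separate A2A–A2A, D2–D2 and A2A–D2 counts show how any difference develops.

The comparison is sound for its stated purpose. Consistently more contacts at 21% would mean that the DHA-rich membrane promotes aggregation on this timescale in this model, while fewer would mean that it hinders it. A difference comparable to the replica scatter would leave the effect unresolved. More contacts could simply reflect faster assembly, so we would not infer stronger equilibrium binding.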